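Call a five-minute blood sample "100%", and you will overestimate how well human red cells survive in an immunodeficient mouse. Transfused cells begin leaving the circulation almost immediately, so the first losses never enter the calculation.

Seedlings can mislead similarly. Rapamycin slows their roots, but the effect can fade within two days, possibly because the drug precipitates. Final root length blends slow days with recovered ones, making the plants seem less sensitive. Both measurements arrive after something important has passed.

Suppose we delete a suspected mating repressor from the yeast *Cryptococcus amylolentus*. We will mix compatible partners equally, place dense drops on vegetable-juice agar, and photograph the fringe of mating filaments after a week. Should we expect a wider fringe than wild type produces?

Here too, a response runs unwatched, giving any head start time to disappear. Mixing corresponds to transfusion, and the fringe to final root length. A mutant that starts and stops early could look feeble, and its missing repressor be labelled an activator.

So the fringe could even be thinner. In the related *C. neoformans*, a repressor mutant can filament by eight hours yet finish with less fringe, possibly because its response ends sooner. Results differ between laboratories, so check your own species. Position also matters, since edges can lose an advantage that sparse interiors retain. Spread diluted, count-matched mixtures on agar-coated slides, and look first when wild type has barely begun. Earlier onset with more interior filaments would indicate a lost repressor.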